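DNA from ancient dental plaque can map convincingly to the gum bacterium Tannerella forsythia while belonging to a sister species. Because that relative is better represented in old samples, genes that it lacks seem to be recent acquisitions. Separating the species removes the apparent history.

Pooled lung-function equations offer a second case. They show a slower decline in old age than the earlier group-specific equations, probably because people of European ancestry, who have larger predicted volumes, dominate the oldest data. In each case, the membership of the sample changes along the time axis.

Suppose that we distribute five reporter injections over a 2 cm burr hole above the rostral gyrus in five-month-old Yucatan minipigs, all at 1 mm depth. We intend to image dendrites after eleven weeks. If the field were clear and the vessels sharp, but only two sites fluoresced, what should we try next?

Before changing the dose, we should ask whether early and late observations include the same members. The injected cortex corresponds to the old sample, and the cortex framed after eleven weeks of skull growth to the new one. Counting unseen sites as negative would understate success and could condemn a good reporter. Reanalysis alone won't recover them, however, because the obstacle is physical.

In these animals, bone remodels over the lateral cortex within 1–3.5 months, and medial sites remain in sight. Match the vessels to a map made at injection, follow them to the lateral rim, widen the hole there and check for fluorescence. Only an exposed, dark site suggests failed expression. In subsequent pigs, inject in the medial half, spacing sites front to back and avoiding the sagittal sinus and its veins.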